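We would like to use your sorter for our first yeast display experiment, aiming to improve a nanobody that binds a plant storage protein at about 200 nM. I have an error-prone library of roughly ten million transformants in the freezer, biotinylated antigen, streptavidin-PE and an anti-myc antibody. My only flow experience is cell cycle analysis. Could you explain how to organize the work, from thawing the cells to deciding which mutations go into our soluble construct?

Plan on three or four sorts and about six weeks overall. You'll also need a fluorescent secondary for the anti-myc, such as Alexa Fluor 488, unless it is already labeled. Assuming a galactose-inducible vector with C-terminal myc, thaw at least 100 million viable cells into selective glucose medium, grow at 30°C and passage once. Induce in galactose at OD 0.5 to 1 for about 24 hours at 20°C.

Practice on the parent first, titrating antigen from about 2 nM to 2 µM. Stain for an hour at room temperature in PBS with 0.1% BSA, wash cold, then add secondary reagents for 20 minutes on ice. Keep antigen in tenfold excess over displayed nanobody, assuming 50,000 copies per cell, and spin it first because storage proteins often aggregate. Bring unstained, single-color, no-antigen and parent controls to every session.

Gate singlets as you would for cell cycle work, then plot PE against myc on log axes. A myc-negative population is normal. Draw a diagonal gate to collect cells with the most binding for their display level.

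For the first sort, run 100 million cells stained at 200 nM, allowing three to four hours, and keep the top 5% of displaying cells. Collect into glucose medium with penicillin and streptomycin, regrow, freeze some and reinduce. Then try roughly 50, 10 and 2 nM, keeping the top 0.5 to 1% and running at least ten times the number previously collected. Raise the concentration if the signal disappears. If the no-antigen control turns positive, switch to an anti-biotin antibody to lose streptavidin binders.

Finally, sequence about 48 clones from the last two rounds and titrate ten distinct ones on yeast. Sequence at least four random clones from the unsorted library too, since a change already common there can appear in every winner without helping. Favor substitutions that recur in different backgrounds and are absent from those controls, test them singly, and be wary of changes to cysteines or glycosylation sites. Express the best two clones and a few combinations solubly beside the parent, then choose by BLI or SPR affinity and a clean size-exclusion peak.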